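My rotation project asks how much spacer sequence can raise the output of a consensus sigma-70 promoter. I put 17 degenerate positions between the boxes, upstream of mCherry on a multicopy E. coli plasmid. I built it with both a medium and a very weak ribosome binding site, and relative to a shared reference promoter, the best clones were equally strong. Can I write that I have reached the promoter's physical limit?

Count colonies against two controls first, one with a 15-base spacer and one without boxes, in repeated assemblies with equal DNA and the same cells. A library-to-control ratio reproducibly below one suggests that variants are dying unseen. Then sequence around fifty clones from each, looking for motifs overrepresented in yours, which may permit survival by curbing transcription.

Your matching maxima cannot settle this. Transcription itself may eliminate most variants under either ribosome binding site, imposing the same cutoff twice. How widely this occurs is unknown, but if your controls show it, claim only the strongest clonable promoter.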